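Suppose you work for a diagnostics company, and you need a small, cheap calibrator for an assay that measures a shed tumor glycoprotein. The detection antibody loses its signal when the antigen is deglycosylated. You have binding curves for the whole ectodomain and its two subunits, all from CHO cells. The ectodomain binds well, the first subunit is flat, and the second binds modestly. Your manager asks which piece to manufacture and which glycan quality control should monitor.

Both decisions depend on where the antibody binds the whole molecule, and you don't know that yet. You may be tempted to trim the second subunit. But a domain from the flat one could bind as strongly as the ectodomain, and using CHO cells throughout doesn't exclude that. Few antibodies have been documented doing this, so find out directly by putting every domain on the plate, each with control antibodies.

Now say one lights up. It might be offering a sugar that the antibody never needs on the real analyte, and you would spend years monitoring the wrong thing. So knock out each of its N-linked sites in turn. Include the complex-type sites, even if your antibody binds free mannose. Calculate mutant area under the curve divided by wild-type area, and check the glycan class at sites with low ratios by mass spectrometry.

Then put those knockouts into the whole ectodomain, separately and together, and also delete the domain. If binding falls while controls hold, you have a defensible calibrator candidate and a glycan to monitor. If it doesn't, the site is incidental or others compensate, and the manufacturing order should wait.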